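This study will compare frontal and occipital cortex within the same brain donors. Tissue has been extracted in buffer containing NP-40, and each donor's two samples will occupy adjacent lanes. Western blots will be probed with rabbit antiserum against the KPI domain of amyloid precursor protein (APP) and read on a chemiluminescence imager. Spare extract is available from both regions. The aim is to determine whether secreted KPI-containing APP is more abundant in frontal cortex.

The conventional analysis would total the anti-KPI signal from 100 to 130 kDa as secreted APP, but that total can include material that was never secreted. A band near 100 kDa, possibly immature APP or APLP2, can react with anti-KPI while reacting with neither sAPPα nor sAPPβ antibodies. The upper band can also contain full-length APP. Pairing will not cancel either contribution if it differs between regions.

**Band assignment.** Evidence for the extra band is limited to one antiserum and a few frontal extracts, so we will examine each region separately. Because our readout has one channel, pooled extract will be run in replicate lanes of one 7.5% gel, with a ladder beside each set. The membrane will be cut, probed with anti-KPI or cleavage-specific antibodies to sAPPα or sAPPβ, and realigned for imaging. We will select the KPI band level with the upper sAPPα band and record its ladder position. The lower sAPPα band derives from APP695, which lacks KPI, and will not serve as a reference.

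**Densitometry.** A blinded analyst will place a tight box of constant size around the selected band on unsaturated images. Its bottom edge will lie at the intensity minimum above the 100 kDa band, and background regions will avoid both bands. Values will be normalised to total protein. Any lower band will be tabulated as unidentified. Unresolved pairs will be rerun once and excluded before unblinding if they remain unresolved.

**Primary outcome.** We will calculate log(frontal/occipital) for each donor and estimate the mean with its confidence interval. The outcome will be named APP-KPI immunoreactivity, because NP-40 solubilises full-length APP and the 5–10 kDa lost on cleavage does not permit reliable separation.

**Secretion outcome.** We will apply the same paired analysis to the upper band from each cleavage-specific antibody. A regional difference will be attributed to secreted forms only if it appears in these measurements.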